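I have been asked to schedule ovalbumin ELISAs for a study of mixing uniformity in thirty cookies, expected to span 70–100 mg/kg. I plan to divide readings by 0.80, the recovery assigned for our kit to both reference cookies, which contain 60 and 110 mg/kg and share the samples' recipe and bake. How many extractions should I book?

Before counting, I notice that one factor will serve for every sample. A borrowed factor misleads when its source differs from the samples in something that affects it. With baked egg, concentration is such a thing: recovery can sink from about 80% to 35–40% at a few mg/kg, leaving trace results about half the truth however well replicates agree.

But that needs a gap between reference and sample, and I have none. My references bracket the working range, with equal recovery at both ends, so a single factor is appropriate.

I will book triplicates of the thirty cookies and both references, 96 extractions, divide by 0.80 as planned, and compare variation between cookies with variation within them.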